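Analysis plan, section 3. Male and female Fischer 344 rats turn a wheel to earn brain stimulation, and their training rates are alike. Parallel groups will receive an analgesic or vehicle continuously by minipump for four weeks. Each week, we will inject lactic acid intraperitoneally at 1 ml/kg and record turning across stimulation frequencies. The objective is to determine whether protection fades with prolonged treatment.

Acid strength will be set separately for each sex, using ascending pilots to match partial losses of maximal rate. Despite similar training rates, we anticipate about 1.8% for females and 5.4% for males. Females will not receive 5.4%, since one injection can nearly stop responding and leave it depressed two weeks later, mimicking fading protection. Every challenge will require return to the rat's original baseline, and the sexes will be analyzed separately. Evidence for lasting depression is thin and laboratories disagree on the sex difference, so our pilots will decide the final concentrations.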